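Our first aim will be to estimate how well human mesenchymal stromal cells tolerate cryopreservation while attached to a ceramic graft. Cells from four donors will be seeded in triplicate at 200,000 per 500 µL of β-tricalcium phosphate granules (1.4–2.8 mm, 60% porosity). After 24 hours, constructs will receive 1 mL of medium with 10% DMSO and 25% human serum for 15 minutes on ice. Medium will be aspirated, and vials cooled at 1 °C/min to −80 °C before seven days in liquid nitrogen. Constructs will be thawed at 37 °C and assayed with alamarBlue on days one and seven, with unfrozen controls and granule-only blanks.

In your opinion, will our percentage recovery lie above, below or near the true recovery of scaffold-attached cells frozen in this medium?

DMSO protects cells by entering them and by reducing the ice formation and salt concentration around them during slow cooling. It crosses membranes within minutes, even in the cold, and cells seeded a day earlier sit mostly on granule surfaces and in accessible pores, so 15 minutes should load them adequately. After thawing, alamarBlue reduction relative to unfrozen constructs gives an approximate measure of the surviving population.

The step that gives me pause is aspirating the medium, since cells are usually frozen submerged. To lower recovery, draining would have to remove their cryoprotectant or let them dry. However, aspiration removes free liquid, while capillarity holds medium in the pores and as a film over the granules. Allowing for packing, the pores can hold roughly 150–200 µL, whereas 200,000 cells occupy about 1 µL or less. The retained liquid still contains essentially the same DMSO and serum concentrations, and evaporation in a cold, capped vial is negligible. The cells therefore freeze in much the same surroundings as they would if submerged.

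I expect your percentage recovery to lie near the true value. Calculate it from the blank-subtracted day-one signal, relative to unfrozen constructs from the same donor with the same time in culture, and treat the four donors as the independent replicates. Day seven will tell you how well the survivors resume growth.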